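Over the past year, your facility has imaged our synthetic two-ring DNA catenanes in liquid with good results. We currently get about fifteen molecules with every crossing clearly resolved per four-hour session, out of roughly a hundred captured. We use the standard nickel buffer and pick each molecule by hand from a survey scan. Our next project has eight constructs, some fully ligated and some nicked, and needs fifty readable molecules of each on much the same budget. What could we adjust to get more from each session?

The biggest gain is probably in deposition, so that more molecules land with their crossings well separated. You need 400 readable molecules, or about 27 sessions at today's rate. Raising the readable fraction from 15% to 30% would cut that to 14.

First, sort a hundred old rejects into bunched, blurred or moving, and broken or incomplete. Mostly bunched points to step 1, blurred to step 3 and broken to step 4. Step 2 helps regardless.

1. Try depositing in magnesium. Nickel tends to pin DNA as it lands, whereas magnesium lets it spread and shed most supercoil crossings. Start with 5 to 10 mM magnesium chloride in 10 mM HEPES, pH 7.5, for five minutes, then exchange into the usual nickel buffer without drying.
2. Spend less time on poor candidates. Survey at about 2 nm per pixel, then queue only promising molecules for tightly framed scans at 0.5 to 1 nm per pixel, automatically if the software allows. Adjust the concentration to fill each field without overlaps.
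3. Protect the resolution. Keep forces around 100 pN or lower, and change the probe as soon as strands broaden. If molecules move, allow longer in nickel or raise its concentration slightly.
4. Check each construct on a gel beforehand, and purify any with substantial free rings or linear DNA.

I'd spend two sessions comparing the current and magnesium depositions on one ligated and one nicked construct, scoring readable molecules per hour. Don't count on nicking to improve readability. With magnesium, small right-handed catenanes can bunch more when nicked than when negatively supercoiled, probably because the interlinks favour a positive loop that negative supercoiling opposes. Your geometry may differ, and ligated rings may be nearly relaxed, so let the pilot decide which constructs get more time.

If you are measuring conformation, both deposition and picking affect the result, so use one protocol for all eight and keep the surveys to record what was skipped. Should magnesium not help, stay with nickel, rely on faster screening, and rescan molecules with just one doubtful crossing at 90 degrees, which can rescue them cheaply.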